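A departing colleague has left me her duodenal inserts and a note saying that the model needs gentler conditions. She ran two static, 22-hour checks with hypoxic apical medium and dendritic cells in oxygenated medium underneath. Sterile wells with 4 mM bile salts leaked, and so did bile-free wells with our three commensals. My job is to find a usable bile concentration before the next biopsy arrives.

What I cannot find in her notebook is a well that received both. Those two failures do not show that the combination fails. Bile can restrain bacterial overgrowth, and bacteria can prevent the injury bile causes under hypoxia. If I dilute each until it is harmless alone, I may walk away from a condition that already works.

I will keep her inoculum, gas conditions and dendritic cells, and set up 0, 2, 4 and 8 mM bile salts, with a quarter as much phosphatidylcholine, both sterile and inoculated. Sterile 0 and 4 mM inserts in air will tell me whether hypoxia explains the bile injury.

A dose passes if its inoculated wells match untreated hypoxic wells, within replicate scatter, on live/dead staining and Lucifer Yellow permeability. Her two checks can fail again without changing that verdict. I will choose the passing dose closest to 4 mM, checking cytokines and using viability qPCR to confirm that the strains we need survive.

This protection is not widely established, so the new donor gets the same plate.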